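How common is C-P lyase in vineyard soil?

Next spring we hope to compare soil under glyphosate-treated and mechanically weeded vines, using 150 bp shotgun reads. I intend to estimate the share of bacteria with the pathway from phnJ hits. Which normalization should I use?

Your estimate rests on just one subunit. In short-read seawater metagenomes, phnJ can give about ten times the abundance of its required partner phnI. That may not carry over to soil, so start by counting phnI, phnJ and phnM to check.

Take each gene's hits ÷ length ÷ mean copies per carrier, over the mean hits ÷ length of recA, atpD, tufA, gyrB and hsp70. Compare levels, best-hit taxa and treatment differences, without presuming which gene might stray. State a pathway result where they concur, and otherwise list all three as an unresolved conflict.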